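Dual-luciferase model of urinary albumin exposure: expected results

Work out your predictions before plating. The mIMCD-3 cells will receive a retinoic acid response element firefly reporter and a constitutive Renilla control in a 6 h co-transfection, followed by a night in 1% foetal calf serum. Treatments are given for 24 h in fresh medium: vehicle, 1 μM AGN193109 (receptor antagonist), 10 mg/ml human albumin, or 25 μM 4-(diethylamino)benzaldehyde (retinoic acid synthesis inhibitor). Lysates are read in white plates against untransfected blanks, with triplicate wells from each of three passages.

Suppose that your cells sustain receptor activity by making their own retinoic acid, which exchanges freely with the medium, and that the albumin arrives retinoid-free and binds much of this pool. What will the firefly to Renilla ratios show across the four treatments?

Firefly output follows retinoic acid receptor activity, while Renilla corrects for transfection efficiency and the amount of cell material. In vehicle wells, the cells' own retinoic acid keeps the reporter active. AGN193109 blocks that activation at the receptor. Diethylaminobenzaldehyde cuts off new synthesis, so signalling declines as existing ligand is cleared.

Albumin at 10 mg/ml is about 150 μM, a vast excess over the roughly nanomolar concentrations at which retinoic acid acts. It brings no retinoid of its own, and binding in the medium draws the freely exchanging ligand out of the cells. Firefly luciferase turns over within hours, so 24 h is long enough for the fall to appear.

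Might this much protein simply disturb the cells? It adds only about 0.15 mOsm/l to a medium of roughly 300, and is about a quarter of the albumin concentration in plasma. The medium is removed before lysis, and general changes in cell number or expression largely cancel in the ratio. To overturn the prediction, a nonspecific effect would have to raise firefly selectively enough to offset the loss of much of its activating ligand, which is unlikely.

With blanks subtracted and each passage's vehicle ratio set to 1, expect vehicle to be highest and all three treatments to fall clearly below it. The antagonist will probably give the lowest ratio, with albumin and the synthesis inhibitor each lowering it according to how much free retinoic acid they remove.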